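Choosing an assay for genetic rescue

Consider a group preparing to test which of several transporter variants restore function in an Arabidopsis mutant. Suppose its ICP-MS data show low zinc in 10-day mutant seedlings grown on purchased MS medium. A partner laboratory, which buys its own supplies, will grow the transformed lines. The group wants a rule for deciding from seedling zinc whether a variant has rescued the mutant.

The obvious rule is to accept any line whose zinc matches the wild type's. That works only under conditions in which the untransformed mutant is clearly deficient, and the medium can decide whether it is. Citrate lowers iron in 10-day Arabidopsis seedlings and can bring out a zinc deficit that is not otherwise evident at that age. Although the standard MS recipe lacks it, one premix reportedly includes 50 µM. If the early deficit depends on citrate and the partner's medium has none, an inactive variant could pass.

Begin by reading both laboratories' full formulations for citrate in any form, ferric citrate included. If neither has any, both can keep their products. If either contains it or is undisclosed, establish the assay conditions before scoring variants.

One practical way is to prepare standard MS from the separate salts. Divide a single batch into portions with 0, 50 and 100 µM citrate, and adjust each to pH 5.7. Grow mutant and wild type on these and on the purchased media. Collect three replicate pools of roughly 200 seedlings at day 10, and three of roughly 100 near day 13, when a deficit may show even without citrate. Give the pools four distilled-water rinses, dry them at 75°C for three days, weigh them and determine metals by ICP-MS.

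Next calculate mutant-to-wild-type ratios, treating zinc per dry weight and zinc per plate as different measures, and test for a genotype-by-citrate interaction at each age. Stable ratios justify keeping the purchased media. A discrepancy limited to a premix points to some other ingredient. Ratios that follow citrate define a conditional phenotype, for which both laboratories must use the same citrate level and harvest day.

Finally, include the untransformed mutant and the wild type in every run. Score a variant as rescuing when it restores zinc under stated conditions in which the mutant beside it remains low.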